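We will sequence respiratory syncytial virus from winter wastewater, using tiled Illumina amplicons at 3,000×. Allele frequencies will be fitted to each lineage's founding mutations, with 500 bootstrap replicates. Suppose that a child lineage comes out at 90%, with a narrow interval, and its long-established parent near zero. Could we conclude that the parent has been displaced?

The protocol decides in advance what each component looks like. If that decision is wrong, the calculation has nowhere to put the discrepancy except the answer. Fly geneticists face this when they assume that two reporter copies make twice the eye pigment. For unknown reasons the baseline can be much higher, and silencing is then underestimated.

Your untested baseline is that today's viruses match their founders. Parent genomes that have gained a child's mutation could be counted partly as child, exaggerating displacement. Other mutations could push the opposite way. Such misallocation occurs in SARS-CoV-2, while for this virus it is a suspicion to test.

Withhold the conclusion for now. Neither depth nor a narrow interval excludes bias from single barcodes, because every bootstrap reuses the same references. Fitting individual genomes before grouping them should reduce it.

1. Obtain a complete, lineage-labelled mutation-annotated tree, and check that it represents this winter's diversity.
2. Simulate known mixtures of real recent genomes, including some with 10–20% parent.
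3. Analyse them with barcodes and with tree-selected haplotypes, as WEPP does, and see whether the parent is recovered.
4. If haplotype fitting recovers the inputs, apply it to the wastewater, summing by lineage last.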